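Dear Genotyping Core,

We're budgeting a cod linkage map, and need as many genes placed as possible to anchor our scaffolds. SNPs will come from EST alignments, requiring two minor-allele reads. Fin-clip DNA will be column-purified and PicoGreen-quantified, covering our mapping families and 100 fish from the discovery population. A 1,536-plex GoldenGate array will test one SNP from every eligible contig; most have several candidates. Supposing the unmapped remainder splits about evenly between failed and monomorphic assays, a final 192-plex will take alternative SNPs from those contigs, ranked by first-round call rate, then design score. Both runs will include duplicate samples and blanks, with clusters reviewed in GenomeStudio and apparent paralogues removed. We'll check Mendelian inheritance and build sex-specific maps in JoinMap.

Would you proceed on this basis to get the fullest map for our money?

The value of the final 192 assays depends on what each first-round result predicts about other SNPs in the same contig. Poor DNA is unlikely to dominate after column purification and PicoGreen measurement, while duplicates, cluster review and inheritance checks should catch most misleading genotypes. Starting with one SNP per contig also suits the goal of placing many genes.

Call rate, however, measures whether oligonucleotides anneal, extend and ligate at one short site to give a scorable cluster. A site with no polymorphism at all can score almost perfectly. Ranking by call rate therefore puts monomorphic contigs ahead of failed ones. If, as a rough illustration, a third of the array remains unmapped, about 250 monomorphic contigs would be available, enough to fill the entire second panel.

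That order is probably unfavourable. A real allele seen twice in a modest EST sample should usually reappear among 200 chromosomes from the same population. Its absence suggests that the supporting reads were error-prone, misassembled or derived from a paralogue. Other candidates in that contig often rest on those same reads, so they risk being false too. Cluster review will not reliably expose this, because an assay recognising only one gene copy can look like a clean homozygote.

Outright failure more often has a local cause, such as an intron invisible in the EST or another variant beneath an oligonucleotide. It says little against the contig containing real polymorphism, and moving to another site offers a largely fresh chance. Some repetitive or intron-rich genes will fail again, but that seems a smaller risk than retesting contigs whose evidence for variation has already proved unreliable.

Proceed with the first array, but change the second-round ranking: give priority to contigs whose assays failed, choosing well-scoring alternatives away from the original site, and use monomorphic contigs only for spare places. The present ranking almost certainly favours monomorphic contigs, and reversing it will probably map more genes, although the size of the gain is uncertain.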